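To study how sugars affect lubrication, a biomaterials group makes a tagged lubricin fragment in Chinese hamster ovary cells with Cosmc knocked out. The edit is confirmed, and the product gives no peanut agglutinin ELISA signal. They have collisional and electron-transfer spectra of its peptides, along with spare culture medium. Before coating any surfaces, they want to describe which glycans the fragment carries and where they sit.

The right analysis follows from the stages between the cell and the results table.

First, the cell builds the glycan. GalNAc on serine or threonine is Tn, and C1GALT1 converts it to core 1 by adding galactose. COSMC helps that enzyme fold. With only the chaperone gone, minor core 1 can remain, even in ELISA-negative material. Some enzyme may fold anyway, although this explanation is untested. A coating that must contain no core 1 therefore calls for a C1GALT1 knockout and a verified product.

Second, purification determines which molecules reach the instrument. VVA selects for Tn and may leave core 1 behind, so use the tag or Jacalin, which binds both.

Third, the glycans add mass. For t Tn units, c core 1 units and s NeuAc residues:

Added mass = 203.0794t + 365.1322c + 291.0954s Da

Fourth, the software matches only permitted masses. Searching for Tn alone forces c to zero, so the apparent uniformity is built into the answer. The essential move is to make both HexNAc and Hex1HexNAc1 variable from the outset, together on one peptide, with t + c allowed to reach its number of serines and threonines. Let s exceed zero if the sample was not desialylated and shows m/z 274.092 or 292.103.

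The equation also supplies the checks. Replacing one Tn with core 1 adds 162.0528 Da, so seek that precursor offset, along with the HexHexNAc fragment at m/z 366.140. One Tn plus one core 1 totals 568.2116 Da, exactly like galactosylated core 3, so localize by electron transfer and mark undecided sites ambiguous. Inspect the peptide spectra, and any intact spectrum, for hexose steps still unaccounted for. Unequal ionization makes intensity ratios approximate.

Laboratories have not consistently found residual core 1, so the group should use these checks to learn whether its hamster line makes any.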